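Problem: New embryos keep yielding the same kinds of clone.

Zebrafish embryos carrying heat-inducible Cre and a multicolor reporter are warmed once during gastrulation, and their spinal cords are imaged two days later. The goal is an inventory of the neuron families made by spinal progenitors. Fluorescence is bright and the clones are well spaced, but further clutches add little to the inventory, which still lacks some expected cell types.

Possible cause: Color switching may not happen in the cells, or at the time, that you assume. The Drosophila nerve cord offers a precedent. There, Flybow seems to switch only once a neuroblast has delaminated from the neuroectoderm, and often after its first daughter is born. Broad coverage takes separate cohorts shocked at fly stages 5–8 and stage 11, and even then many clones lack their oldest cells. This explanation is an inference, and neither it nor those stages can be assumed to carry over to fish.

Check: Divide a closely staged clutch. Give half the current pulse, and give the rest a single pulse nearer the time when progenitors of the missing types arise. Image both at the same age and tabulate clone types for each half.

Remedy: If the halves differ, retain both schedules and shift the pulse toward any remaining scarce progenitor before raising more fish. If they match, check that the reporter is expressed in the missing cells. Where you need a whole family, trace a single dye-filled progenitor.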